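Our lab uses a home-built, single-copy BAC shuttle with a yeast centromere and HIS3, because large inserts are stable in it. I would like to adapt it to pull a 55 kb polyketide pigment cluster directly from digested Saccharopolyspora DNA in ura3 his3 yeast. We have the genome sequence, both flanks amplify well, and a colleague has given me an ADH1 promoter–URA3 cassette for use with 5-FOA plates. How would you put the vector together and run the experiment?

Most people would first insert two 50 bp hooks between the promoter and URA3. That is cheap and sometimes works, but it can leave you with no clones, probably because such short hooks recombine poorly. You cannot lengthen them much, as that position accepts only about 130 bp. Abandoning the cassette for long arms tends to fill the plates with reclosed vector. Your BAC faces the same difficulties as any other backbone.

The decisive change is to move the homology outside the cassette:

BAC – left arm – pADH1 – cut site – URA3 – right arm – BAC

A vector that rejoins its ends expresses URA3, and 5-FOA kills the cell. One that recombines through both arms loses the cassette and gains the cluster. The arms need not sit at the cut ends.

1. Set boundaries that retain the complete upstream regions of the outer genes, especially any activator.
2. Amplify about 1 kb at each boundary, staying inside the genomic restriction fragment. Maintain the chromosomal order and orientation.
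3. Leave only a short linker between promoter and URA3, deleting any stuffer by overlap PCR. Give it a site, such as PmeI, found nowhere else in the construct.
4. Remove any earlier cassette from the BAC, then join the pieces by overlap assembly.
5. Linearize, and add 0.1–0.2 µg to spheroplasts with 2–4 µg of digested genomic DNA. Select on histidine-free medium with 1 mg/ml 5-FOA.
6. However few colonies appear, test both ends and the centre by PCR, then confirm recovered plasmids by digestion.

This arrangement has had little testing, and the benefit of arm length has not been separated from that of position, so let your own screen establish the yield. If most clones are empty, check that the uncut construct really confers 5-FOA sensitivity.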